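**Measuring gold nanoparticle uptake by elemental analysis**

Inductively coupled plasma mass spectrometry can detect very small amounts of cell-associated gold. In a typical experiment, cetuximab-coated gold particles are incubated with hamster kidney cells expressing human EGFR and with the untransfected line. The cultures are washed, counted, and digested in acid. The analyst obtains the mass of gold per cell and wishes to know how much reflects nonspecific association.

The host is a hamster, whose own EGFR may bind cetuximab even though mouse EGFR does not. Untransfected cells may therefore overstate background. Evidence for this cross-reaction is sparse, so test it directly. Incubate both lines with particles, with and without saturating free cetuximab added an hour ahead and kept present. Subtract each line's vehicle blank. The gold remaining under blockade estimates that line's nonspecific association, and unblocked minus blocked gold estimates the receptor-dependent amount. A reproducible decrease in untransfected cells implicates hamster EGFR, subject to confirmation by knockout.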